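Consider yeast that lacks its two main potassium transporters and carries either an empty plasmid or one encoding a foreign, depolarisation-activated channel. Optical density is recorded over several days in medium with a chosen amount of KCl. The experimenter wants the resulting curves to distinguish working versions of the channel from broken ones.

Let K be the external potassium concentration. In a simple model, residual uptake is aK, the channel adds bK, and growth requires total uptake above Q. Empty-vector cells then grow above T = Q/a, and channel-bearing cells above T/(1 + b/a). The strains separate cleanly only when

T/(1 + b/a) < K < T.

For an efficient transporter, b greatly exceeds a, so this interval reaches below 1 mM. A depolarisation-activated channel should be mostly shut near yeast's estimated −200 mV, although this explanation is untested. With b small, the interval shrinks to a band just beneath T. For full-length hERG, that band is about 5–10 mM, and at 1 mM working and broken channels both give flat curves.

Because T depends on strain and medium, measure it. Grow washed cells of both controls at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl. Calculate μ, the slope of ln(blank-corrected OD) against time. Choose the K that reproducibly maximises μ(channel) − μ(vector) while μ(vector) stays near zero. Findings vary among laboratories, so check that this interval exists in your system before comparing variants.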